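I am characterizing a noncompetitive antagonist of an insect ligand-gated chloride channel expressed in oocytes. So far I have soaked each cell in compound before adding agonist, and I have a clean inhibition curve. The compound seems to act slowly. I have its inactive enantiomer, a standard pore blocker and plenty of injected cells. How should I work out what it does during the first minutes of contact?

Record first contact directly, allowing for a change in either direction. Slow binding suggests an unchanged first peak followed by growing block, but an allosteric antagonist can increase current before reducing it. During a soak, that stage can pass unseen.

1. Measure the agonist concentration-response curve and select about EC10 or less. A small response desensitizes little and has room to grow.
2. Take a cell that has never encountered the compound. This is essential, because an exposed cell cannot be trusted to show the initial effect.
3. Establish a steady baseline with five agonist pulses, each lasting 30 seconds, at one-minute intervals.
4. Keep that timing for two to five more pulses, delivering compound and agonist simultaneously.
5. Read the peak and the end-of-pulse current. Convert each to 100 × test current / matching current in the final control pulse. Keep every pulse separate, since an early increase and a later decrease can average to apparent inactivity.
6. Repeat in new cells with your open-channel blocker, which should inhibit during pulse one, and your inactive enantiomer, which should stay within about 10% of control. Check chiral purity, because traces of the active form matter at high doses.
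7. Determine potency in other cells, preincubating for about 75 seconds per concentration and testing with agonist near EC50. Report it separately from onset.

For a sense of scale, 100 nM lotilaner delivered with 1 μM GABA raises the first Drosophila RDL peak about 30% above control, while subsequent peaks lie about 30% below control. Fipronil inhibits from the start.

Evidence for that overshoot is confined to one drug, receptor and concentration pair, so your compound may behave differently. A reproducibly enlarged first response, absent with the enantiomer, would support potentiation in your system. It would not establish that the same happens in a treated animal.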